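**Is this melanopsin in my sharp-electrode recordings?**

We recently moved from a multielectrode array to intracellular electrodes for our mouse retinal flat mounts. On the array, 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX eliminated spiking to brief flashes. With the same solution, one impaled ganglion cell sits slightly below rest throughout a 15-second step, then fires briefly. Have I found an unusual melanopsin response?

**Best answer:** Suspect surviving OFF input first. DNQX at 40 μM can leave that pathway partly working, probably through GluK1 kainate receptors. Your array counted spikes, so it could have missed a small hyperpolarization.

Add the GluK1 antagonist ACET (1 μM) and repeat the long steps, comparing the final five seconds with baseline and checking the offset burst. If both largely vanish, yet persist in time-matched recordings without ACET, you have leakage. Melanopsin should give a slow depolarization that survives ACET. Experience varies between labs, so run this check in your own preparation.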